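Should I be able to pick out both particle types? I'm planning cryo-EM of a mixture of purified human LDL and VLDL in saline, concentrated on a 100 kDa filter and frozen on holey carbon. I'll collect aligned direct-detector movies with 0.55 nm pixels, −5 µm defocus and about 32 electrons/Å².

Best answer: The usual worry is coarse sampling, but at your pixel size an LDL spans nearly forty pixels.

Your protocol resembles one where small particles disappear under other material in the beam's path. That requires a dense crowd of overlapping molecules. Plasma supplies one even after washing on a 100 kDa filter, leaving VLDL and occasional vesicles discernible but LDL only putative. Clearing it with a 35 nm size exclusion column depletes LDL too.

You are starting with purified lipoproteins, though, and LDL is detectable in such mixtures. The filter adds no plasma protein. Freeze and image as planned, and expect LDL at about 18–25 nm beside filled VLDL spheres of roughly 30–80 nm.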